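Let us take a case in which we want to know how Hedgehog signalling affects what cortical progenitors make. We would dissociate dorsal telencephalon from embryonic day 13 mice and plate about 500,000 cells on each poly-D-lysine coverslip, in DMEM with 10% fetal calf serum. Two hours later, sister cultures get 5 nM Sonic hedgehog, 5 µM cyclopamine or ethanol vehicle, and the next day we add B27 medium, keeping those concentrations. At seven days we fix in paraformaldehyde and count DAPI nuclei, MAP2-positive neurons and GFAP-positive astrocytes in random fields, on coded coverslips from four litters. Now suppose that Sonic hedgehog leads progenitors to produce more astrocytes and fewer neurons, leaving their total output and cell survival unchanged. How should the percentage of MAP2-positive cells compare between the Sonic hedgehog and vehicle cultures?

I am counting MAP2-positive cells over all DAPI nuclei, so I need to track both numbers. My first thought is that Sonic hedgehog can act as a mitogen, and extra non-neuronal cells would lower the neuronal percentage even if neuron production were untouched. But total output and survival are unchanged here, and sister cultures start from the same suspension. The denominator should therefore match, and any neuron replaced by an astrocyte comes straight out of the numerator.

Next I wonder about cells whose fate was settled before treatment. Embryonic day 13 cortex already contains postmitotic neurons, which will contribute equally to both conditions. They would hide the effect only if they made up nearly all the neurons at day seven. At this age, though, progenitors are abundant and still making neurons, and treatment starts two hours after plating. I expect the existing neurons to soften the relative drop without erasing it. As a rough illustration, if 100 final cells include 25 pre-existing neurons and 75 newly produced cells, shifting the new cells from 60% to 40% neurons takes the MAP2 fraction from 70% to 55%.

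I also consider the serum, which encourages astrocyte differentiation and could raise the GFAP baseline. It is the same in both arms, however, and would have to push nearly every progenitor into a glial fate to leave no room for a difference. That is unlikely with such early, strongly neurogenic cells in dense culture.

So I expect the percentage of MAP2-positive cells to be lower with Sonic hedgehog than with vehicle, with a higher GFAP-positive percentage and similar total nuclei. The drop in percentage points should roughly match the astrocyte gain, provided the extra astrocytes express GFAP by day seven. Its size depends on how many progenitors switch fate.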